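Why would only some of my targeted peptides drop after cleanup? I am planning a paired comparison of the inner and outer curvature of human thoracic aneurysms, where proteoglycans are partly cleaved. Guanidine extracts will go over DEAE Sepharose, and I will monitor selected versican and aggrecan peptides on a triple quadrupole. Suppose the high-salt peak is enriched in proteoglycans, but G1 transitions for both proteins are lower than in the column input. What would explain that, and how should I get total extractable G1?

That is the pattern this tissue gives, and targeted acquisition cannot bring back peptides lost during preparation. For versican, the salt gradient separates the cleaved G1 fragment, called versikine, from the glycosaminoglycan-rich late peak. You enrich large versican while removing one source of G1 peptides. Aggrecan probably loses its cleaved G1 in the same manner, but residual glycosaminoglycan might also interfere with digestion or peptide recovery.

Pairing will not protect you. If one curvature has more cleavage, it can appear to have less protein even within the same patient.

The essential change is to quantify G1 in the column input. Dialyse each extract into pH 7.5 buffer containing 20 mM HEPES and 150 mM NaCl, then put an aliquot aside. You get more G1 signal for both proteins there, at the price of the enrichment.

If you also want large versican, run the remainder on DEAE. Use absorbance at 280 nm and dimethylmethylene blue to locate an early peak at 250–600 mM NaCl and a late one at 650–900 mM. Save both, along with the flow-through.

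Deglycosylate, add trypsin at 1:10 enzyme to protein, and leave the digests overnight at 37 °C. Assign your monitored peptides to 50-residue bins, making sure that G1 and G3 are both represented. Show those domains beside any protein-level summary, because G3 tends to go up in the late peak and the summary can conceal the G1 decline.

The supporting data are limited, and your cleavage levels or pool boundaries could shift the outcome. To see where your G1 goes, immunoblot equal protein from deglycosylated input, flow-through and each peak, using two or three samples per curvature. Watch for small G1 bands that are abundant in the input and scarce in the late peak.

For total extractable G1, calculate each patient's inner-to-outer ratio from the input aliquots.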